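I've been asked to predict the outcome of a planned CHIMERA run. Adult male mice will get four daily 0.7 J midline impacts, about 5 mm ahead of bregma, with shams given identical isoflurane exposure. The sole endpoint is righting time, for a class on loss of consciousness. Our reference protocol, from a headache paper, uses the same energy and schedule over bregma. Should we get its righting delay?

Anaesthetic slows righting too, but the matched shams take care of that.

I notice that we're copying a dose while moving its target. That misleads when a whole-body response is trusted to vouch for a particular pathway that responds differently by location. Here the casualty would be periorbital allodynia, which follows bregma hits but can be missing 5 mm forward, despite similar righting.

That mistake needs a claim about pain, though, and we're making none. Righting is itself our endpoint, and both sites delay it about equally under these conditions. I'll predict a little under a minute beyond sham, keep the planned position and energy, and time each mouse as usual.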